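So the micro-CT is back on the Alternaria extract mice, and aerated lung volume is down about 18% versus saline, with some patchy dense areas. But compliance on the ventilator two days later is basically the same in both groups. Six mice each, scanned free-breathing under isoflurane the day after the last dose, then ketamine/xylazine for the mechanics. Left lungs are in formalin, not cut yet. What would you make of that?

My best bet is real, patchy inflammation that your compliance measurement missed. I'd consider three explanations, in this order:

- The maneuver was insensitive, if you used oscillometry or a loop starting from PEEP. After dust mite, both can look nearly normal while compliance on a full-range loop from degassed lungs is clearly reduced. Alternaria may behave similarly, though that needs checking. Also, with six per group and a 10% CV, you can only reliably detect a difference of about 18%.
- The timing differed. Edema and exudate can subside considerably between one and three days after dosing.
- The ventilator reopened the lung. Plugged or narrowed regions collapse under isoflurane, but deep inflation and PEEP recruit them. Gravity-dependent patches suggest collapse, while peribronchial ones favor inflammation.

First, reanalyze the scans at the same respiratory phase. Preserved or increased total lung volume with less air suggests fluid or cells, whereas a smaller total suggests collapse. Also look at inspiratory capacity, loop hysteresis and any readings taken before recruitment, though normal values won't exclude a deficit.

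Then cut the left lungs for H&E and PAS, using the scans to choose levels and confirm that the patches involved that side. Matching infiltrates or plugs would support the CT, though clean sections wouldn't exclude transient edema. Move them to 70% ethanol after 24 to 48 hours of fixation if you want immunostaining.

If it remains unclear, scan eight to ten per group and measure mechanics immediately afterward, before and after deep inflation. Finish with oxygen degassing, which is terminal, and a full-range loop for compliance and total lung capacity.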